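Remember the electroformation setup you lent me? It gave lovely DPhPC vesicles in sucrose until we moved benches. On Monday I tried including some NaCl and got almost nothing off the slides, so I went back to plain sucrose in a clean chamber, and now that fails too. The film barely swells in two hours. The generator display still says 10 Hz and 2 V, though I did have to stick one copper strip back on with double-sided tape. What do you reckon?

My money's on the double-sided tape. Ordinary tape insulates, so if it sits between the copper and the ITO, hardly any field reaches the film. The generator only displays what it's set to deliver. Salt does suppress swelling at 10 Hz, but that wouldn't explain plain sucrose failing in a clean chamber.

With the generator running, put a multimeter on AC volts and touch the probes to the exposed ITO of each slide, then to the copper strips. The readings should match, even if the meter is a bit off at 10 Hz. If there's voltage on the copper but little on the ITO, remove the tape, clean off the glue with isopropanol and clamp bare copper straight onto the coating. Copper tape with conductive adhesive also works. If there's nothing on the copper either, check the cable and that the output was switched back on after the move.

If the voltage is arriving, make sure both coated sides face inwards, then try new slides and fresh lipid, since ITO deteriorates with use and running it in salt can hasten that. Swelling on PVA will get you vesicles in the meantime.

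When you return to NaCl, grow in sucrose and dilute into osmotically matched saline afterwards, or use PVA if you need salt inside too. On PVA at physiological salt, spread little lipid and harvest by pipetting gently just above the film, since the vesicles tend to grow crowded and attached, and tapping can release them in clusters.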